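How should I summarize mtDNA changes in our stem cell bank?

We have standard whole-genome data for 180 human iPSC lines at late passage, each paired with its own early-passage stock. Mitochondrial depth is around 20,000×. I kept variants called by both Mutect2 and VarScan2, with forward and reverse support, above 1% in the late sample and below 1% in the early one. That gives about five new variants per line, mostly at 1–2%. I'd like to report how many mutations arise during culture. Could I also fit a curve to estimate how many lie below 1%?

Please don't fit that curve yet. The rise toward 1% could be made of systematic errors, in which case five per line is already an overcount and extrapolating would compound it.

I know that 200 supporting reads looks convincing, but a reproducible error gains reads with depth just as a mutation does. Your two callers share their input, so they can share mistakes. Artifacts need not be confined to one strand, and one hovering near 1% can land just under your limit in the early stock and just over it later.

I would count above 5% unless the substitution spectrum earns you a lower limit. Here is how to find out.

Start with a trusted set: both callers agree, the late sample exceeds 5%, the early sample is under 1%, and each strand has at least two supporting reads. Drop positions 513–525 and 3105–3109. Pool the lines and plot substitution types by strand and flanking bases. Real human mtDNA mutations are mostly C>T on the heavy strand and T>C on the light strand. Give the control region its own panel, because the bias reverses there.

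Then, most importantly, draw the same plot for 3–5%, 2–3% and 1–2%. Does the asymmetry fade as you descend? Do transversions climb? Watch T>G especially, which a C>A oxidation check won't catch.

If the suspect change forms a fraction p of a bin and r of your trusted set, at least about (p − r)/(1 − r) of that bin is artifact, provided the true spectrum doesn't vary with heteroplasmy.

Move below 5% only if all the bins you add match the trusted set. Compare your final count and any recurring sites with independent iPSC collections, and label odd-looking bins unresolved.

The evidence for 5% is narrow and comes from tumors, so your workflow may support 1%. The higher limit also loses real mutations. If those matter for your bank, retest a subset with fresh error-corrected libraries.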